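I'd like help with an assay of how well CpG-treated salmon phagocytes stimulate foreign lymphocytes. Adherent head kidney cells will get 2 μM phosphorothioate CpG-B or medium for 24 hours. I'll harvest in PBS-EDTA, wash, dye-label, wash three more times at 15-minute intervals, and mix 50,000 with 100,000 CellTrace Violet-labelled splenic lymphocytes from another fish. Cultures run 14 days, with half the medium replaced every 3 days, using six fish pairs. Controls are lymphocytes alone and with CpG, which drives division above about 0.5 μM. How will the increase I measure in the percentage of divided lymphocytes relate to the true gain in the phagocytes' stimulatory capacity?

If I imagine this giving a false increase despite good controls, my first suspect is CpG travelling with the phagocytes, since phosphorothioate DNA sticks to cells and can be released later. Neither lymphocyte control would show that. But reaching 0.5 μM in an assumed 200 μL well takes 100 pmol, or roughly a billion molecules per phagocyte. That is around millimolar inside each cell, hundreds of times the loading concentration or more. The repeated, spaced washes remove free and loosely bound CpG, and feeding dilutes whatever emerges later. Some local transfer is possible, but I would expect carryover to fall far below the mitogenic level.

My next suspect is the gate. Adherent head kidney preparations can contain B cells, and any stimulator cell lacking violet dye could pass as a divided responder. The separate stimulator label deals with this, provided I exclude those cells. Contaminants would have to divide many times to lose it, which seems unlikely to contribute much after a single washed-out pulse.

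Finally, I consider the scale. The percentage divided counts descendants, so if 5% of the starting cells divide three times and the rest persist, about 30% of the final cells score as divided. Death of resting cells adds to that, and strong responses eventually plateau. This affects the numerical size of the difference, but shouldn't create one between equally effective stimulators.

I therefore expect the increase over medium-treated phagocytes from the same fish to reflect a real gain in stimulatory capacity, with little inflation from residual CpG. That gain includes both contact signals and secreted cytokines. I would run the assay as planned, gate on live cells lacking the stimulator dye, and report the paired increase as a relative measure, without equating a doubled percentage with doubled potency per phagocyte.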